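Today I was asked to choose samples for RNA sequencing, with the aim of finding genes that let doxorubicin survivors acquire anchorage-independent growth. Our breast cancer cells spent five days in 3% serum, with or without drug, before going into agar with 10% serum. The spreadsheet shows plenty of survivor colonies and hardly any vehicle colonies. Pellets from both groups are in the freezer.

First I need to know whether anything was acquired. Low serum before harvest can suppress colony formation despite full serum in the agar, so I could end up chasing genes for an ability these cells already had. Evidence for this is limited to one line, so I will test ours. I will repeat the pair alongside untreated cells grown in 10% serum, plating equal viable numbers. If those rival the survivors, I will reframe the sequencing question around growth preserved or restored after low serum, and include the full-serum cells.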